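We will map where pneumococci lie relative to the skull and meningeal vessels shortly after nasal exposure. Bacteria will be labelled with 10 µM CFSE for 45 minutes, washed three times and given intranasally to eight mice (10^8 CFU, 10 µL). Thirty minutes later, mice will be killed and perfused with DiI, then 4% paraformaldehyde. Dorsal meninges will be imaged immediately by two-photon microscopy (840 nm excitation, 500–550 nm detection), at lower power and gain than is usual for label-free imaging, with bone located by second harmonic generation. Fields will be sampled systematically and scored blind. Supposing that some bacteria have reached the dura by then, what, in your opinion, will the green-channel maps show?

Let's follow everything that could put light into our green channel. CFSE couples to bacterial proteins, and three washes remove most free dye. Thirty minutes allows roughly one division at most, so the cocci should stay bright. Paraformaldehyde retains the coupled label, although fluorescein dims in acid, so we want it buffered. Perfusion flushes out blood but should leave bacteria lodged in tissue. The second harmonic from bone and dural collagen falls at 420 nm, well outside our window.

Could we mistake the tissue's own fluorescence for bacteria? Dural macrophages contain fluorescent granules of about the right size, and fixation adds some background. To mislead us, these would have to rival a heavily labelled coccus at our settings. We are imaging freshly fixed tissue below the power and gain normally used to see native fluorescence, and two-photon signal falls with the square of power. Most granules should therefore be faint, although an occasional bright one could pass for a single bacterium. Tissue from an uninoculated mouse at identical settings would give us that threshold.

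Then we have DiI. It peaks near 565 nm, but its emission begins below 550 nm, and perfused vessels are heavily stained. Even a rough few percent leaking through could outline them in green. Continuous tubes won't resemble cocci, but dye aggregates could, and vessel signal could hide bacteria touching the wall. Recording a red channel alongside separates them, because DiI will be much brighter there and CFSE will not.

So we should expect sparse, bright green dots about a micrometre across, some in pairs or short chains, in the dura beneath the bone signal, with many fields empty. They will sit on a dim background, probably with some vessel outlines from DiI. Green-dominant dots of that shape can reasonably be mapped as labelled pneumococci, although fluorescence won't tell us whether they were alive.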